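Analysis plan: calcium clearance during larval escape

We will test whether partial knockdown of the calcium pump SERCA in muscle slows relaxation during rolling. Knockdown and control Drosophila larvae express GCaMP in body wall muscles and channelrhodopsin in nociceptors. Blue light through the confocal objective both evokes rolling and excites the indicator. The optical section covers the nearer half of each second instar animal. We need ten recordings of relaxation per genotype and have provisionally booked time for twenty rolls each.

The booking must grow to about sixty rolls per genotype. Larvae roll toward nociceptive input, so the illuminated muscles will usually be shortening into the C-bend while relaxation happens outside our section. Twenty rolls would supply only three or four relaxing views.

This estimate rests on limited evidence, and stronger activation of the nearer nociceptors is only the likely explanation. We will therefore check the yield in each genotype. If it is impractically low, we will trigger both groups through the downstream Goro command neurons, which can give either view, and count their yield afresh.

We will record at 60 frames per second, score direction and visible phase separately, and report counts before exclusions. Equal clockwise and counterclockwise totals will not establish balanced views. Rolls will be aligned by phase = (t − t0)/T, where t0 is when a middle segment's ventral midline is centered and T is the time until it returns. Fluorescence decay and lengthening will be compared in seconds, using relaxing views only. A muscle's disappearance into the bend will never be scored as relaxation.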